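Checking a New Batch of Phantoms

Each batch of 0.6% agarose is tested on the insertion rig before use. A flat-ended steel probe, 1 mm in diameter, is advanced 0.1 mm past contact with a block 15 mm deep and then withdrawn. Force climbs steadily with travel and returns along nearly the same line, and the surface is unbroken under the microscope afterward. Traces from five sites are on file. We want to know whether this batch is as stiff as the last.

The usual approach is to fit each rising trace and average the slopes, which can mislead once a probe has punctured the gel. Beyond puncture, a sharp, thin tip tends to cut a straight crack at nearly level force, while a blunt one can form conical cracks and give slopes tens of times steeper. Friction along the buried shank can also multiply the force. Such records need crack imaging and a withdrawal or lubrication check, especially as findings are mixed across labs and need local confirmation.

Here the surface stays unbroken and unloading retraces loading. There is no crack and no buried shank, so the slope reflects elastic indentation. Go ahead with the ordinary analysis.

1. Subtract the force baseline and set zero travel at contact, so that motion through air does not enter the fit.
2. Fit the slope k over the same linear range in each trace. Omit the initial toe, where the flat face is still seating.
3. Average the five slopes and report their standard deviation. Pooling is appropriate because every site underwent the same kind of deformation.
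4. If a modulus is needed, calculate E = k(1 − ν²)/(2a), where a is the probe radius and ν is Poisson's ratio, taken as about 0.5. With k in mN/mm and a in mm, E is in kPa. This flat-punch formula suits a block much deeper and wider than the contact.
5. Compare with the previous batch at the same speed, temperature and hydration, since each can affect the reading.
6. Accept the batch if the difference is within the lab's normal tolerance. Record it as a stiffness match, since that is the property measured.

No dye or lubricated control is needed for this check.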